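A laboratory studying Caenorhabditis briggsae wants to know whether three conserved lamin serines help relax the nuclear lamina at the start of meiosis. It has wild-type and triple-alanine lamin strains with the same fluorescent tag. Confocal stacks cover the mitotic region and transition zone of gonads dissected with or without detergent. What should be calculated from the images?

Compare the rim with the nuclear interior in gonads that never met detergent. The reason follows from how the signal arises.

In an equatorial plane, mean rim intensity is approximately b + gL, where b is background, g is imaging gain and L is peripheral lamin concentration. Interior intensity is b + gN, where N is nucleoplasmic concentration. Projections mix these pools, so use single planes with interiors exposed above background.

Subtracting b and dividing cancels g:

Q = (rim − b)/(interior − b) ≈ L/N.

Inward movement lowers L and raises N, so Q falls. Referencing each gonad to its own starting state gives:

D = mean transition-zone Q/mean mitotic Q.

Redistribution makes D less than 1, while its failure leaves D near 1. Test D between genotypes, counting gonads as replicates.

Detergent washes away N and loosely held L, so extraction reports what can be removed. A partly phosphorylated lamina may remain removable without having moved inward. Elevated D with normal extraction therefore still implicates the serines.

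Support comes from few C. elegans mutants, so first confirm the drop in wild-type C. briggsae.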